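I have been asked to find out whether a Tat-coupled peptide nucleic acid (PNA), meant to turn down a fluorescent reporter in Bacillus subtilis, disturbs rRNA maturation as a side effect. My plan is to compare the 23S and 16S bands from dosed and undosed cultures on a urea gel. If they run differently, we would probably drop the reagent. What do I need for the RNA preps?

I would normally take our hot formamide prep and trust it because untreated cells give good bands, but that says nothing certain about cells carrying conjugate. In dilute Salmonella given 10 μM Tat-PNA, that prep yields clearly shifted 23S and 16S bands despite column cleanup, while untreated cells look fine. Lysozyme followed by RLT buffer gives no shift. A shift like that would look to me like faulty maturation, and I could discard a useful reagent.

For Bacillus I cannot assume either safety or failure. Since the reagent's fate rests on band position, and the lysis conditions come from another species, four preps are worth the effort. I will split a treated and an untreated culture between formamide and the alternative: RNAprotect, pelleting, 5 minutes in TE at pH 8.0 with 0.5 mg/ml lysozyme, 3.5 volumes of RLT, ethanol to 60%, and a miRNeasy column.

All four go on one denaturing gel. If the bands align, I keep formamide. If only formamide shifts them, I run the maturation comparison with lysozyme and RLT.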